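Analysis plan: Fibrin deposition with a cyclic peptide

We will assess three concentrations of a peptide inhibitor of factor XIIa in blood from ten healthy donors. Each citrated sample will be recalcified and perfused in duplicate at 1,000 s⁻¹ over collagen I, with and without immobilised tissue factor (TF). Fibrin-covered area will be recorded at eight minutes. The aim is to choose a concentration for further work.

A conventional analysis would score percentage inhibition on collagen and flag any response on collagen/TF as off-target. That divides by a baseline close to background and misclassifies real activity, since fibrin on immobilised TF partly depends on factor XIIa. In this system, blocking the enzyme with corn trypsin inhibitor (CTI) produces the larger absolute fall on collagen/TF.

Because findings are mixed across laboratories, we will verify this in our first three donors, before examining peptide data. Their blood will be drawn with and without CTI (40 µg/mL). For each surface, we will calculate reduction = untreated area − treated area. We will then subtract the collagen reduction from the collagen/TF reduction and compare the result with the spread between duplicates.

The peptide may not match CTI, so both will be added at collection and reported side by side, with untreated baselines. A reduction on TF will not, by itself, be classed as off-target. Unless the verification contradicts the expected pattern, absolute reduction on collagen/TF will be the primary endpoint for selecting the concentration.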